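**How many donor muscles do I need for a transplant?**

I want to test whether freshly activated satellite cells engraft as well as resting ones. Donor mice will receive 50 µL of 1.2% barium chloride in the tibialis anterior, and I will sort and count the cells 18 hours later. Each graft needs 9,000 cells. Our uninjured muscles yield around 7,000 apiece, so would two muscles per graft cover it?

Two will fall short, because barium chloride kills satellite cells too. At 50 µL, you would lose the large majority and graft survivors whose division has been set back. Give donors 10 µL of the 1.2% solution instead, which leaves roughly half.

Then calculate donor muscles as cells required divided by a cautious yield. Starting from 1,800 per muscle, you need five per graft. That allowance is only approximate, so do a practice sort beside uninjured controls, and examine sections for intact regions that would add resting cells to your activated grafts.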